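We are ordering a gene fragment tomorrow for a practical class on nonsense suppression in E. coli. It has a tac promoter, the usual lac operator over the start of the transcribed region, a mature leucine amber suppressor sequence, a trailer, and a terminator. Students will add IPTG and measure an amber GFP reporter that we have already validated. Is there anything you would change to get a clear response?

Add a hammerhead ribozyme directly ahead of the tRNA, keeping the operator in place. As drawn, your suppressor begins with operator RNA, which RNase P may fail to clear and which can leave the cells dark even with IPTG. The ribozyme sheds that extension itself. Have its 5′ arm pair with the tRNA's first several bases, and position cleavage exactly before the first one, without a linker. Borrowing a native leader is untested. Because results may vary by promoter, compare both designs, induced and uninduced, before the class.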